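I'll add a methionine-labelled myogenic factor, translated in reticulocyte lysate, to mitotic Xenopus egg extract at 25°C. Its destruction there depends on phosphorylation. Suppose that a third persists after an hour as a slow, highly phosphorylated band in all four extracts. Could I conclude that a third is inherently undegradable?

Not from that alone, because the material passes through another active mixture first, and side reactions there can masquerade as properties of the molecule. Chemists meet this when hydrochloric acid, meant only to remove a protecting group, also replaces bromine with chlorine, probably through a reversible reaction.

Here, lysate kinases can phosphorylate your factor during translation, speeding its conversion in extract to a hyperphosphorylated form that escapes destruction. Your resistant third could partly reflect how you made it.

Treat a parallel portion with alkaline phosphatase on beads for 30 minutes at 37°C. Put treated and untreated portions through desalting spin columns, removing the beads, then compare their summed bands in the same extract. If the treated portion climbs later and leaves less residue, the untreated figure overstates resistance.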